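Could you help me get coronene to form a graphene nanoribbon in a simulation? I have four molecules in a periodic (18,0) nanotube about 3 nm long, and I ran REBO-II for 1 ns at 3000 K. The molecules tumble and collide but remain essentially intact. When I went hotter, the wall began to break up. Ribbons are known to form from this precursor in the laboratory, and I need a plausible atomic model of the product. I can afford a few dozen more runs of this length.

Lower the C–H bond energy from 4.53 eV to about 3.8 eV, and stay at 3000 K. Bound hydrogen is blocking fusion, but you also need hydrogen to cap the ribbon's edges. Deleting it, or weakening the bond by 1 eV or more, favors cages and the beginnings of an inner tube.

1. In the C–H attraction, B·exp(−βr), change β from 1.4344 to 1.54 Å⁻¹. Leave everything else alone.

2. If you prefer another modification, first find the well depth of V(r) = (1 + Q/r)A·exp(−αr) − B·exp(−βr) with your C–H parameters. It should be roughly 3.7–4.0 eV. Even a 20% cut in B overshoots to about 3.2 eV.

3. Keep your loading, which is close to 33 guest carbons per nanometer. Let the tube flex, and include Lennard-Jones interactions between wall and guest carbons with ε = 0.00284 eV and σ = 3.4 Å. Leave released hydrogen in the cell so that it can reattach.

4. Use NVT dynamics with a 0.1 fs step and 0.01 ps damping. Heat at 100 K/ps to 3000 K, hold for 1 ns, and minimize.

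5. Repeat for β from 1.50 to 1.57 in steps of 0.01. Do not skip values, because the useful range may be only a step or two wide.

6. Count hexagons, but remember that cages have them too. Inspect each product, and look for guest atoms lying on average about 0.6–0.8 Å from their best-fit plane, with roughly 25–30 hydrogens still bound to your 96 carbons. Raise β if hydrogen-rich fragments remain, and lower it if bare carbon curls.

7. If nothing fuses, run once without hydrogen. Fusion in that run identifies C–H chemistry as the obstacle.

Sensitivity to packing is untested, so spend your remaining runs on different starting arrangements. Because this model is tuned to a known product and omits catalysts, it cannot establish real rates, mechanisms or a preference for ribbons over inner tubes.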